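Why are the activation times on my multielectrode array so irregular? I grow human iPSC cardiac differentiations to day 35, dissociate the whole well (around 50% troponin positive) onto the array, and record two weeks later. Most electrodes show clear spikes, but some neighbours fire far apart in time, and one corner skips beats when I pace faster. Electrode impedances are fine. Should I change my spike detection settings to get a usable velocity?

Patterns like this arise when healthy myocytes sit in clusters with weak connections between them. Each cluster produces a good spike, but excitation reaches the next one late or fails altogether. Unpurified cultures dissociated after about day 20 are prone to this even with lengthy recovery, so I suspect your day 35 transfer. Detection settings cannot fix real conduction block.

Load new arrays on days 12-18, when coordinated contraction has appeared. Give the cells about 5 minutes in TrypLE at 37°C and plate on Matrigel in RPMI/B27 plus 10 µM Y-27632. Then mature them on the electrodes for at least 10 days. You can still record on day 49. Hold the loading day fixed across conditions.

Confirm that the whole array follows each stimulus at 60 and 100 bpm. Optically map sister sheets too, alongside undissociated wells of equal age, looking for intact wavefronts.

The window comes from limited optical mapping evidence, so test it on your arrays by loading on days 14, 18 and 24 and recording at a shared age.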